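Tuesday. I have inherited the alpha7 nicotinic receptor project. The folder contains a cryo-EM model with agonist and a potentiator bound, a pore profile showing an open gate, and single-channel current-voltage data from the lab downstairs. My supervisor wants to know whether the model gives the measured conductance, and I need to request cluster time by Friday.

Normally I would pin the backbone to the deposited model, but that also freezes any overly tight gaps between extracellular subunits. Starved of ions, the pore could show severalfold too little inward current and spurious rectification. So I will budget for four preliminary microsecond runs with no field, no backbone restraints and lightly tethered ligands. When the domains and gaps settle, I will take two typical frames whose pores remain wet, pin each backbone there, and apply voltage. This fix has little testing behind it, so I must check both polarities against the recordings.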